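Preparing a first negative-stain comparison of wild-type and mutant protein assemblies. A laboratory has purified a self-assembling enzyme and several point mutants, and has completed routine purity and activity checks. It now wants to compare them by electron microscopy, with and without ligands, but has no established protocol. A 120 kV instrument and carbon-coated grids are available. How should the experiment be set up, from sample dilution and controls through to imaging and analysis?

Establish conditions with wild type first, then compare mutants side by side at matched concentrations.

1. Incubate 1 to 5 µM protein in HEPES buffer for 15 minutes, with and without saturating ligands and any required magnesium. Avoid phosphate, which precipitates uranyl stains.
2. Dilute just before application, testing 0.01, 0.03 and 0.1 mg/mL. Keep ligands in the diluent to limit disassembly.
3. Apply 3 µL to freshly glow-discharged grids for a minute, blot, and stain with three drops of 2% uranyl acetate.
4. Include wild type and a buffer-plus-ligand blank each session.
5. Take 20 images across several squares at 2 to 4 Å per pixel and about 1.5 µm underfocus.
6. Score assembly counts and lengths blind, and repeat with an independent prep. Count small free particles too, since a mutant altered at an assembly interface may be fully active yet mostly unassembled. Confirm differences by light scattering or pelleting, since staining can alter assemblies.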